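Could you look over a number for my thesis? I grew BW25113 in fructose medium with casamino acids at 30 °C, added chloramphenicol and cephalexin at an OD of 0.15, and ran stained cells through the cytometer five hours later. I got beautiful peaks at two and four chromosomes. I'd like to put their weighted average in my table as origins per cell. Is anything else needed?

Yes, repeat with rifampicin. Chloramphenicol stops translation straight away but allows initiation for longer, so your average could be roughly a quarter high. The extra rounds finish and give equally beautiful peaks. Provided division stopped and forks finished, call your number an upper bound.

Results vary between labs, so check by splitting an exponential culture. Give one half rifampicin (300 µg/ml) and the other chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml). Incubate for about four hours, or until the histograms stabilize. Tabulate the rifampicin mean, and use the ratio of means to estimate your excess.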